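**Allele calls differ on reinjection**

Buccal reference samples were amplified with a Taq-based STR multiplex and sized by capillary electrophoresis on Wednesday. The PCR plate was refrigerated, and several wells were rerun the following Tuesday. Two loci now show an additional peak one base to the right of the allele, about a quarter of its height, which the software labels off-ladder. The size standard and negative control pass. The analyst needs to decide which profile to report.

**Likely cause.** Taq remains active after cycling. Having made the normal A-tailed allele, N, it can add another untemplated base, so N+1 grows while N shrinks. Refrigeration only slows this. At susceptible loci, expect N+1 to reach a fifth to a third of the height of N in about five days. On the bench, it can replace N in one to four days.

**What to do**

1. Report from Wednesday's trace. Where no fresh trace exists, reamplify. Compare sizes even at loci with single peaks, because fully converted product looks clean.
2. Heat an aliquot in fresh formamide and reinject. Persistence argues against secondary structure. This cannot repair an extended fragment.
3. In future, inject a reference aliquot immediately and **stabilize the rest as soon as cycling ends**. This step matters most. Freeze at −20°C, add three volumes of formamide, or add EDTA to about 3 mM. The EDTA has to sequester the magnesium, and 1 mM is too little. Verify any storage beyond about a week.
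4. Reduce polymerase and final extension to the least that removes the incompletely tailed N−1 peak. Increasing them, the usual remedy for split peaks, promotes N+1.
5. Examine the unlabeled primer's 5′ end. Its terminal base favors excess addition in the order G ≥ A > C > T, although that alone will not identify affected loci. If it carries a tail meant to encourage adenylation, try it without.
6. Store untreated and stabilized aliquots for your usual delay. For each locus, calculate the converted fraction from peak heights as H(N+1)/[H(N) + H(N+1)]. A peak a quarter as tall as N means 20% conversion. An increase only in untreated product points to enzyme activity.

**Limits.** These rough magnitudes rest on narrow evidence, and the mechanism is inferred without sequencing. Susceptibility depends on the primers and master mix, so repeat step 6 whenever either changes.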